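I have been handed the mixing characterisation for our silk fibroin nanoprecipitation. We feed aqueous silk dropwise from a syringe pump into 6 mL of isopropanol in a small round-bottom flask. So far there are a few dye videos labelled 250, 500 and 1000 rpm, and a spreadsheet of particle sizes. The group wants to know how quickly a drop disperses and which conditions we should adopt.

My first thought is to plot time against 1/rpm, but the labels don't tell me where the needle was. That could outweigh the speed. A few centimetres of free fall can divide mixing time by about five to eight, and twice the rpm only by three to five. Perhaps the drop plunges into the circulating liquid instead of sitting on top, though that is unproven. If circulation is feeble, the fall may achieve nothing. Testing height only at my lowest speed could make me dismiss it wrongly.

So I need a full grid: 0, 1.5 and 3 cm at each of the three speeds. I'll clamp the needle and measure from the liquid surface.

To keep reflections down, I'll stand the flask in a flat-sided water bath and light it from behind. I'll fill it with acidified methyl red and thymol blue solution, then add a single drop containing equivalent base. Every condition gets at least four films at 240 frames per second.

From one fixed image region, I'll extract the standard deviation of normalised green intensity frame by frame. Averaging the last ten frames gives my mixed value, and I'll time the 95% approach to it. Repeats may scatter by seconds, so I won't rank close settings without looking at their spread.

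Next I need real silk batches, with size, polydispersity and yield. A high feed with hard stirring can lose much of the yield, so a middle setting may suit us best. Silk can also start assembling in the needle. I'll keep wall shear rate, 32Q/(πd³), constant by fixing flow rate Q and bore diameter d.

I can't assume those ratios hold here, since they rest on one geometry and a stand-in liquid. Our solvent and sustained feeding both need checking, as would any later change of flask, higher needle or jet.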